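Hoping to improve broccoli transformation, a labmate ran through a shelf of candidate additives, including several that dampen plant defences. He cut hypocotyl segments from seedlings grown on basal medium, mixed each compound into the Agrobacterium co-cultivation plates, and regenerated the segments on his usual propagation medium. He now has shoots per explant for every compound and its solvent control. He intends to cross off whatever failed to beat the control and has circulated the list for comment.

That list could label a useful compound as inactive when it was merely given at the wrong time. In Chinese cabbage, 50 µM tenoxicam in the germination medium can bring roughly two fifths more shoots after infection, yet it brings none when supplied during co-cultivation or shoot induction. His screen would overlook anything that behaves this way.

Before rejecting a candidate, he should apply it in three separate arms: germination only, co-cultivation only and shoot induction only. Each needs a matched solvent control and ideally three replicates of 50 explants. Tenoxicam at sowing is the first arm I would set up. After about four weeks he should divide shoots by explants, using uninfected segments to gauge how much regeneration the bacteria suppress.

His propagation medium also deserves a check, because infected tissue may want more auxin. He should compare the usual NAA level with higher ones on inoculated segments, leaving cytokinin alone.

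Success in broccoli is uncertain. The cabbage evidence is narrow, and tenoxicam does not work in every species or even every Brassica, so his own stage comparison must decide.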